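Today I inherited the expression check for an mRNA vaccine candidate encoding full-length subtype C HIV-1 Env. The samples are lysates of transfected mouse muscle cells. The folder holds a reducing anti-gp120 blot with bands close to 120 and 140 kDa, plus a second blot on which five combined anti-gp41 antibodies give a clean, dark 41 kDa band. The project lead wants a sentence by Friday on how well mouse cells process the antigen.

I must first probe the upper band with an antibody to the membrane-proximal external region that matches this Env. Subtype C often lacks the 2F5 epitope, so I will check ours and consider 4E10. Untransfected lysate will control for background, and a similar quantity of known gp160 must be visible before I trust any blank. Specific staining at 140 but not 120 kDa, however weak, points to precursor.

The existing blot cannot settle this. Five antibodies together can find free gp41 and still miss gp160, which can migrate at 140 kDa. That behavior rests on limited evidence from particles, so I need to verify it in lysates.

For backup, I will denature, reduce and fully digest an aliquot with PNGase F, looking for anti-gp120 products near 60 and 90 kDa. Endo H could leave the two overlapping. Lectin blots would be hard to read amid so many cellular glycoproteins.

With the bands assigned, I can estimate cleavage as lower/(lower + upper) from unsaturated, background-corrected anti-gp120 signals, noting that shed gp120 is missed. Until then, my sentence is: "Some Env is cleaved, and putative uncleaved gp160 is also present."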